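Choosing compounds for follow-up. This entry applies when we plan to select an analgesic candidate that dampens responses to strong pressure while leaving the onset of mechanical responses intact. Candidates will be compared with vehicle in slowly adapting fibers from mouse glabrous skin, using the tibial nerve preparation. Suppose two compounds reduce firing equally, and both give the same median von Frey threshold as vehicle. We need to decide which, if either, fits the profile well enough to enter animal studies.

Selection depends on showing that threshold is preserved. A treatment can lower firing in this preparation with no change in the filament median, but discrete forces allow medians to tie despite a real difference. We therefore use a continuous ramp. This policy rests on filament spacing and the ramp's ability to detect increases in these fibers, rather than on a direct comparison of the two methods.

1. Write down the largest acceptable threshold shift for each fiber class. Fixing it now keeps the results from shaping the criterion.
2. Maintain the tissue in oxygenated buffer at 32 ± 0.5°C and pH 7.45 ± 0.05, so that bath drift does not mimic a drug effect. Find single receptive fields with a blunt glass probe.
3. Classify units by conduction velocity: C below 1.2 m/s, Aδ from 1.2 to 10 m/s, and Aβ above 10 m/s. Pooling classes could obscure a change in one.
4. Record 2 minutes of baseline to document any spontaneous activity.
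5. With a flat, circular 0.8 mm tip under force feedback, ramp from 0 to 100 mN over 10 seconds. Take the force at the first spike as threshold. This is the essential measurement, because it is not confined to a few preset values.
6. Separately apply 2, 5, 10, 20, 40, 100 and 150 mN for 10 seconds each, 1 minute apart. These steps quantify the desired reduction in firing.
7. Within each class, calculate the compound-minus-vehicle threshold difference and its confidence interval. The interval bounds the plausible shift, which a nonsignificant P value does not do.
8. Compare the interval with the limits from step 1. One wholly beyond a limit fails the profile, while one crossing a limit leaves the candidate unresolved. Advance a compound as threshold-sparing only when it reduces firing and its entire interval lies inside those limits.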